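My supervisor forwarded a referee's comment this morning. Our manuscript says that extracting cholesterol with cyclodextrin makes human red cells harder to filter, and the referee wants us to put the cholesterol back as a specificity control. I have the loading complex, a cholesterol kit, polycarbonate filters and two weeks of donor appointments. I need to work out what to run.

Most people would reload until the kit reads normal and then filter. If I did that and flow stayed slow, I'd be tempted to blame cyclodextrin damage. Yet a normal reading can hide a rim that never got its cholesterol-rich domains back, and such cells can filter about as badly as depleted ones. A healthy disc shape wouldn't warn me either.

So I need the confocal booked for every donor day. I'll stain fresh, living cells from all three treatments with mCherry-D4 to show cholesterol, using 0.55 µM for 25 minutes at 20 °C and identical spreading times. Then I'll tally edge and central spots on each face. Brightness won't do, since the probe binds even without spots.

Before looking, I'll set margins from untreated replicates. Content, spot number and the edge's share of spots must all fall inside them before I tell the referee that repletion was complete.

Little is known beyond one regimen at room temperature, so ours might restore the rim. If it doesn't, I'll report incomplete recovery, without claiming that the missing domains caused the slow flow.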